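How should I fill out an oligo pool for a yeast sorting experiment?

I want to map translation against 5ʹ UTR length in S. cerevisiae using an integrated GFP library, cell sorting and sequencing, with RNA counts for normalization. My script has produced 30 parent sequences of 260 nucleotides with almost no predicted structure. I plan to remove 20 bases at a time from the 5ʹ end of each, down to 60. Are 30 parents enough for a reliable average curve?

Best answer: More parents cannot average away a bias they all inherit from your script. Avoiding structure can favor short C-rich motifs reported to inhibit yeast initiation. Expected copy number is roughly length times the product of the motif's base frequencies, so all 30 families could dim with length because they gain repressors. A sorter is as easily misled by this as a plate reader.

Regenerate the pool with those motifs and upstream start codons banned, including across junctions. Lacking a motif list, prohibit neighboring cytosines. That shortcut is untested, but covers both implicated motifs.

Give every member the same first 45 or so bases and start codon context, and vary length between them, because your cap-end deletions could alter recruitment. Mutate and select for low pairing and diverse short subsequences, checking every length with a partition function over the full mRNA. Track A-rich tracts, which can mildly raise output.

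Confirm transcript starts before interpreting GFP per RNA. A tenfold length increase may cost only about half the output, though that benchmark rests on one reporter. If your curve is much steeper, replace suspect segments at equal length and measure again.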